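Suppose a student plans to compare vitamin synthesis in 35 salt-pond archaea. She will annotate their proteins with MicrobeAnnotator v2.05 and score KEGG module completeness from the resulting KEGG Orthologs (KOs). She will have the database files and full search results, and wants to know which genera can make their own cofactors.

Most people would first keep only KOfam-derived calls and plot the scores.

**1. Why does that fall short?**

Some KOfam profiles have no bit score threshold, and this version accepts even very weak hits to them. In bacteria, that raises module scores and completes some short modules on poor evidence. The effect in archaea isn't established, so she must check her genomes.

**2. How does she check?**

She matches her calls against the thresholdless KOs in her KOfam release. If any match, she inspects their e-values, removes them and recalculates, using each protein's remaining accepted hit with the lowest e-value.

**3. What can she recover, and what should she report?**

For unannotated proteins, she collects hits with e-values at most 1e-5 that reach half an existing threshold, assigning a KO only when all agree. These calls are less well supported than standard ones, so decisive ones need their alignments, domains and neighboring genes examined. Because removal also discards any real family members, she should report modules it lowered as unresolved and compare genera on the revised scores.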